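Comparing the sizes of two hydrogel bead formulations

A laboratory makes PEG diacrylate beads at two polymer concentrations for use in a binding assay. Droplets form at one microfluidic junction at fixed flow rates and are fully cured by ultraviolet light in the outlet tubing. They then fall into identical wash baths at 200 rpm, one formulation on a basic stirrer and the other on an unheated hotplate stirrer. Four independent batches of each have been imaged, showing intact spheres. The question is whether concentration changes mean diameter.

The usual approach is to compare batch means and credit the difference to formulation. Its weakness is that anything else that differs between the groups and affects size receives the same credit. This matters when a stirred bath breaks up the droplets, because two stirrer models at one setting can then give diameters about a third apart, however closely the replicates agree.

In this process, however, the junction forms the droplets and the light solidifies them before they reach a stirrer. The baths only wash finished beads. The stirrers have no part in setting size, so the usual comparison is sound and there is no need to remake batches with the machines exchanged.

Measure about 200 beads per batch, calculate each batch's mean, and take natural logarithms. Compare the two sets of four values with Welch's t-test, treating batches as the replicates. Exponentiate the difference and its confidence limits to obtain a diameter ratio. Report that ratio as the effect of polymer concentration on washed bead size at the stated flow rates.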